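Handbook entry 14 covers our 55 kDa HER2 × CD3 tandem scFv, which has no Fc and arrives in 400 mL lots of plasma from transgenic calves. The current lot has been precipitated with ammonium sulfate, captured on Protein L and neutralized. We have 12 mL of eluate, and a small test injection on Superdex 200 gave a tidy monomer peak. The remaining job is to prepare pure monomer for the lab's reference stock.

1. Pass the eluate, exchanged into PBS at pH 7.2, over Protein G and **keep the flow-through**. Bovine IgG can survive Protein L capture despite what binding charts say. Protein G retains most of it, while our Fc-free product passes.
2. Run Superdex 200 and exclude the dimer shoulder, because albumin–product complexes elute mainly early.
3. Choose fractions using silver-stained, nonreducing 8% gels, because bovine kappa chains near 50 kDa can hide within the monomer peak. On reduction, disulfide-linked kappa dimers should fall to 25 kDa, while product stays near 55 kDa.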